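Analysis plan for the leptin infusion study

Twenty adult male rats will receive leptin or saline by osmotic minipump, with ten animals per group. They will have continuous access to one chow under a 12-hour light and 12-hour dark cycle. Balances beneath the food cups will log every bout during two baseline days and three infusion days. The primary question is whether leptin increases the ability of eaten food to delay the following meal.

A quick comparison of interval divided by meal size could report greater satiety merely because leptin shrinks meals. A rat that eats 0.5 g with 1.5 g still in its gut is as full as one that eats 2 g from empty, yet an identical wait gives it four times the score. The quotient also confounds baseline waiting with delay due to fullness. We will therefore regress intervals on estimated fullness.

1. Fullness x will rise with intake and otherwise empty as dx/dt = −k√x. Beginning at zero after a long baseline pause, we will compute x_start = max(0, √x_previous_end − k × gap/2)² and x_end = x_start + grams for every bout, with gap measured from when eating last stopped.
2. Lacking emptying measurements, we will select the k that best predicts held-out saline intervals and apply it to both groups.
3. Bouts will be merged into meals using a common pause threshold. Every complete intermeal interval during infusion will be paired with fullness at its onset.
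4. Light and dark phases will be analysed separately, without resetting fullness between them. The light phase will be primary because fullness dependence is clearer then.
5. We will fit `interval ~ fullness * group + (1 | rat)`, adding random slopes if estimable. We will report intercepts as baseline waiting, slopes as delay per gram, and predicted intervals at matched fullness, all with confidence intervals.
6. We will compare the fitted lines with moving averages, and their prediction errors with those of the ratio. Mean light-phase control intervals should roughly follow 2√x/k, although individual intervals will scatter widely. The analysis will be repeated at 0.5k and 1.5k.
7. Satiation will be assessed separately by logistic regression of whether each bout ends the meal on fullness and group.

Because fullness is modelled, this study cannot distinguish greater sensitivity from persistently slower emptying. That would require an independent emptying measurement.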